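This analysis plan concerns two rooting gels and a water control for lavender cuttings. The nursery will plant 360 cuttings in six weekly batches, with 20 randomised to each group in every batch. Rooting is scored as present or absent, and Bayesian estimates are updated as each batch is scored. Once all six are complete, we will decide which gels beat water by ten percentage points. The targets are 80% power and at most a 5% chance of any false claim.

False positives can rise when interim results remove groups that remain selectable, probably because chance early estimates go uncorrected. Such designs need a sufficiently long first stage. Here every group receives 120 cuttings whatever the updates show, so the ordinary single-stage analysis applies.

We will give each group a Beta(1 + rooted, 1 + unrooted) posterior and report the set of gels most likely to be exactly those clearing the margin. Standard fixed-size simulations under the null and alternative will check error and power, with no adjustment for the updates.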